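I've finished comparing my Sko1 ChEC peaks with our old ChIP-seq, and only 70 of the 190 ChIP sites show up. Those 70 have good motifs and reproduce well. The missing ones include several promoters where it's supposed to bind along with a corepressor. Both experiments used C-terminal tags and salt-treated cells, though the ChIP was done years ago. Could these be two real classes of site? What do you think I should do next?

They could be, but my first bet is that the two assays are missing or inflating different sites. Start by sorting the missing 120 by motif, ChIP strength and expression in salt, then inspect their raw ChEC signal.

- Sites with motifs and weak cutting probably fell below your threshold. Try a calcium time course of 30 seconds, 2, 5 and 15 minutes against free nuclear MNase.
- Sites with motifs but no cutting may reflect different conditions. Sko1 binding changes within minutes of salt stress, and ChEC washes can let the response fade. Match the dose and timing, keep handling short, and include unstressed cells.
- The known corepressor promoters may be bound but hard to cut, because Cyc8-Tup1 and its ordered nucleosomes could shield the DNA. Try a longer flexible linker or N-terminal MNase, and check that the fusion still represses GRE2 without salt.
- Motif-free sites over highly expressed genes are probably ChIP artefacts, especially if they appear in an untagged control.

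The most useful next experiment is ChIP-qPCR on the MNase strain itself, through its epitope tag if it has one, at about five shared and five missing sites, with an untagged control. Enrichment at the missing sites means ChEC is overlooking real binding. No enrichment, with the shared sites positive, points to the fusion or the old data. I'd only claim two classes if they also respond differently to deleting TUP1 or mutating the motif.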